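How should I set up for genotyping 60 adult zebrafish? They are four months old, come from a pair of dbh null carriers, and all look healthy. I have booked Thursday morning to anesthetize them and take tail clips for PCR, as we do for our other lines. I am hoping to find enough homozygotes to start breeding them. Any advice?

A carrier cross gives about one quarter homozygotes, which grow up looking normal, so roughly 15 are hidden in your tank. These adults often die after the standard 0.16 mg/ml tricaine but survive 0.08 mg/ml. Use that half dose from the very first fish: 4 ml of buffered 4 mg/ml stock plus 196 ml of system water. Waiting for trouble costs you the animals you want. The dose reflects one laboratory's experience, so watch recoveries and genotype any casualties. Keep carriers for breeding, because homozygotes sometimes die during or shortly after mating.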